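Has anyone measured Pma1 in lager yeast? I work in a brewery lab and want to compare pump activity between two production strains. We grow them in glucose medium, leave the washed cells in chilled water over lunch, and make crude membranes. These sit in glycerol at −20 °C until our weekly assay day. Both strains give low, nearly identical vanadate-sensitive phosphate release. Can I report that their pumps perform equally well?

Not yet, because you may have measured neither pump. That lunch break is a glucose starvation, which can remove about 80% of Pma1 activity. Freezer storage can halve activity too, with glycerol present. After both, everything vanadate inhibits may belong to other, oligomycin-sensitive ATPases.

Grow new cultures, break the cells promptly, and finish the assay that same day. Split each preparation among replicate reactions with 400 µM vanadate, with 40 µM oligomycin and with neither. A reasonable start is 10 µg protein for an hour at 30 °C. Then calculate:

Pma1 = (uninhibited − vanadate rate) − (uninhibited − oligomycin rate).

Run your old tubes alongside. If their corrected values disappear into the replicate spread, record them as undetectable, which says nothing about whether the strains are equal. The formula also requires that the background transporters respond to oligomycin, so resistant variants would spoil it.

Those percentages are rough guides from laboratory yeast and may differ in lager strains. Assaying one batch before and after storage will show your own freezer loss.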